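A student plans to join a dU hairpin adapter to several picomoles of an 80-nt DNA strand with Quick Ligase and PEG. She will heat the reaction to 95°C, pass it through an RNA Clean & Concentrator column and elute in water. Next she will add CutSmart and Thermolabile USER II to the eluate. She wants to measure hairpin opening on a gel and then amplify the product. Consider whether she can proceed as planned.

Go ahead with the digest as planned, with no further cleanup.

**Question 1. When does hairpin opening fail, and does this plan meet those conditions?**

It fails when Thermolabile USER II is added directly to a completed Quick Ligase/PEG reaction that has been heated to 95°C and diluted twofold. Only about a tenth of the ligated product is cut there, although free adapter in fresh ligation buffer is cut almost completely. The cause could be something in the heated ligation or the half-strength buffer, and it remains unknown.

Her sample passes through a column before it meets the enzyme, and is digested in CutSmart. On either explanation, she has left the troublesome conditions behind. Ligated product is cut well after this treatment, including product from a heated reaction.

**Question 2. How should she carry out the work?**

She adds 40 µL of water to 10 µL of ligation, purifies it on the column and elutes in 10 µL. She combines 5 µL of eluate with 3 µL of water, 1 µL of 10× CutSmart and 1 µL of USER II at 1 U/µL. The other 5 µL receives the same mixture with water in place of enzyme. Both tubes spend 15 minutes at 37°C. She then loads equal portions on a denaturing gel, saving the rest of the digest for PCR.

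**Question 3. How should she read the gel, and what comes next?**

She quantifies the intact ligated band in both lanes and calculates the cleaved fraction as 1 − (treated intensity / untreated intensity). Both lanes come from one eluate, so column loss does not distort the ratio. She should expect about 85% cleavage, and about 10% loss on the column for picomole amounts of a product around 100 nt. Her gel measures the very molecules she wants to amplify, so she can take it at face value and move on to PCR.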